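A pull-down tests binding by capturing one protein and seeing whether another comes along. A fragment of Alix holds its partner Gag at two sites, so a mutation can destroy one contact while the test stays positive. In general, an outcome with two sufficient sources can conceal the loss of either.

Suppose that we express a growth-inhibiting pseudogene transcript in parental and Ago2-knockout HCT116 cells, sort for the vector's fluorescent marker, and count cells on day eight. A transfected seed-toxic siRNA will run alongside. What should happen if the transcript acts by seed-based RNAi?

Again, one link is broken and only the net result is observed.

| Role | Pull-down | Growth assay |
|---|---|---|
| Lost | One contact | Ago2 |
| Remaining | Second contact | Probably other Argonautes |
| Readout | Still binds | May still inhibit |
| False inference | Binding is untouched | RNAi is uninvolved |

The table cannot predict one complication: transfected siRNAs can fail without Ago2 even as expressed shRNAs remain effective. The knockout might therefore rescue only the siRNA wells. Because labs report differing outcomes, check by expressing two known seed-acting shRNAs and a scrambled control in each genotype, with matching vector, sorting and timing. An unrescued transcript weighs against RNAi only when those shRNAs are rescued.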